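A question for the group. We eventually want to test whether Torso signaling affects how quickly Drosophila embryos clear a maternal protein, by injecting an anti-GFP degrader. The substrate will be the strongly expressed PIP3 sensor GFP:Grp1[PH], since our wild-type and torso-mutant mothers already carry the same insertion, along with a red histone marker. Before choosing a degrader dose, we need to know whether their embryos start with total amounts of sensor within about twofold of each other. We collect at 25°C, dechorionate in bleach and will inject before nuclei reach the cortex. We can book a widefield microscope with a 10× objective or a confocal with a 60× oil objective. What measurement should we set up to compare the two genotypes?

The quantity we need is total sensor per embryo at the age of injection, and only to within about twofold. The shared insertion makes similar loading likely, though the maternal backgrounds could differ.

This sensor moves between cytoplasm and membrane according to PIP3, and Torso signaling could influence that distribution. A 60× confocal section near the surface would sample a small, membrane-rich region, so a change in localization could look like a change in amount. The 10× widefield objective takes in the entire embryo and collects light from a considerable depth, which is much closer to the sum we want.

Widefield is still weighted toward the near surface, because yolk scatters light, so redistribution could affect it somewhat. However, Torso acts mainly at the poles, and we will be measuring before nuclei reach the cortex. I would not expect a local shift at that stage to distort the whole-embryo signal by anything approaching twofold.

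Yolk autofluorescence could compress a real difference, but strong expression should keep it a manageable background. GFP maturation should be similar for maternal protein in embryos of the same age at 25°C, and both genotypes get the same brief bleach treatment. I would use the red histone to judge stage but would not divide by it, since its signal has its own variation in loading and changes in distribution as nuclei multiply. None of this seems to call for a western blot.

I would book the widefield and measure integrated GFP fluorescence over each whole, dechorionated embryo at injection stage, taking about twenty per genotype across a few collections and comparing the means. My two precautions would be to image the genotypes side by side at identical, unsaturated settings and to subtract the signal from similarly staged embryos lacking GFP. If the ratio and its uncertainty sit between one half and two, I would use a common starting dose of degrader. I am fairly confident that this measurement is accurate enough for that decision.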